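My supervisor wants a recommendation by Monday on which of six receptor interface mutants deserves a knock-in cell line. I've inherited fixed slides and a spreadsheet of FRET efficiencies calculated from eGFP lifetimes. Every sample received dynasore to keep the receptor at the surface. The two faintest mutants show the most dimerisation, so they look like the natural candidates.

That ranking might just reflect brightness. Dynasore's own green-to-red fluorescence can linger across the mountant through fixing, permeabilising, borohydride and rinsing, pushing eGFP's apparent 2 ns towards 0.7. Faint cells would show the most false FRET, which even a drug-matched donor control cannot undo.

Before recommending anything, I'll compare raw images of drug and vehicle slides carrying no cells, untransfected cells or donor alone. I'll also see whether donor-excited acceptor anisotropy falls, as dimerisation predicts. If drug light dominates, these mutants remain unranked until we repeat with dynamin knockdown.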